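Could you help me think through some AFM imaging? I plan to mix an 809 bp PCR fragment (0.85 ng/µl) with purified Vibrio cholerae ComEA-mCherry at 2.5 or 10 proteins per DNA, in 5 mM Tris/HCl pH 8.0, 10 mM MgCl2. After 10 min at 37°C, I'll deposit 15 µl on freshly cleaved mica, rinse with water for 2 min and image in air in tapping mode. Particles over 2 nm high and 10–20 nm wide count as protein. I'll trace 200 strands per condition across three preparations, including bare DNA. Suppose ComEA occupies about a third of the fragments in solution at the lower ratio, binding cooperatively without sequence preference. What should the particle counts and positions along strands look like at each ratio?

We have about 1.6 nM DNA, each strand roughly 275 nm long, with 4 or 16 nM protein. What could fool us while bare DNA looks clean? Free protein could land on strands by chance. A 20 nm corridor around each strand covers about 0.005 µm², so decorating a third would take roughly 75 free particles per µm². At an easily traced one or two strands per µm², we'd roughly expect 5 to 15 at the lower ratio, even allowing for faster protein arrival. That decorates only a few percent, and off-strand counts let us correct each ratio.

Could rinsing strip complexes, or our threshold miss them? Single fusion proteins might be lost or fall below 2 nm, but cooperative clusters should be larger and more stable, and adsorption helps trap them. Modest undercounting is likelier than losing the pattern.

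At 2.5 proteins per DNA, we therefore expect about a third of strands, perhaps slightly fewer, to carry particles, with the rest bare. Occupied strands can average at most seven or eight proteins, probably merged by the tip into one or a few particles. At 10, most strands should carry larger or more numerous clusters, with some still bare, so we should record features wider than 20 nm separately. Particles should bunch on individual strands, while pooled positions, measured from the nearer end, stay broadly flat at both ratios.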